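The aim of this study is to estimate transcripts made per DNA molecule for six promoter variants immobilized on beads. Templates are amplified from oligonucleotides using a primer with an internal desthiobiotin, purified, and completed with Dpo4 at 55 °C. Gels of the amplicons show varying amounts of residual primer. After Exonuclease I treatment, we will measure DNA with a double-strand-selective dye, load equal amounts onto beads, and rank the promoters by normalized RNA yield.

The ranking requires that the measured DNA be full-length template. All six reactions will therefore be column-purified immediately after fill-in, then digested in fresh magnesium-containing buffer. If Dpo4 and dNTPs were still present at 37 °C, primers could become double-stranded dimers before being degraded. These would escape Exonuclease I, inflate the dye reading, and make affected promoters look weaker.

The size of this effect is unknown. Before quantification, native and denaturing gels must show no primers or new short products, and failing preparations will be gel-purified.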